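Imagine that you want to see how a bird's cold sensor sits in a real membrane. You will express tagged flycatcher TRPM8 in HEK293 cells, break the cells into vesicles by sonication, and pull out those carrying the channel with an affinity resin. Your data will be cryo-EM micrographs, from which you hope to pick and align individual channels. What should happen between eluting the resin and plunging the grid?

Run a size exclusion column. With affinity capture alone, these vesicles image with poor signal-to-noise, and the column greatly improves both contrast and spreading. Just why remains an open question. Working cold, concentrate your eluate to 0.5 ml, spin it for 2 minutes at 10,000g, and load the supernatant on a Superose 6 Increase 10/300 in elution buffer. Now, you may be used to discarding the void peak, but here it holds your vesicles, typically at 8.5–9 ml. Collect it, reconcentrate it to about 30 µl, and freeze at once.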